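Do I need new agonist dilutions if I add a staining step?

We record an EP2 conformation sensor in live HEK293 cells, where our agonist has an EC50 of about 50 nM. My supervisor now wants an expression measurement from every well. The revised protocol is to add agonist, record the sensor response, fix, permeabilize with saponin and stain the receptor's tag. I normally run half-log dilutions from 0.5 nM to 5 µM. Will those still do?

Your existing dilutions are fine. What decides it is the state of the cells while the agonist is binding and the response is being recorded.

Saponin matters when it goes in before that measurement. Opening the cells can lower a prostanoid receptor's affinity, moving a sensor EC50 up around five- to tenfold, and membrane preparations may shift by 10- to 30-fold. Experience varies between labs, so you would want to test that against untreated cells if you ever reversed the order.

In your protocol, the recording is finished before either fixative or saponin touches the plate. The receptor meets its agonist in an intact cell, just as it did when you obtained 50 nM, and later processing cannot change those readings.

Run 0.5 nM to 5 µM with vehicle wells, subtract the vehicle response and fit the curve as you always have. That gives you a hundredfold margin on each side of the expected midpoint. For the stain, include cells lacking the tagged receptor so that you can subtract background.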